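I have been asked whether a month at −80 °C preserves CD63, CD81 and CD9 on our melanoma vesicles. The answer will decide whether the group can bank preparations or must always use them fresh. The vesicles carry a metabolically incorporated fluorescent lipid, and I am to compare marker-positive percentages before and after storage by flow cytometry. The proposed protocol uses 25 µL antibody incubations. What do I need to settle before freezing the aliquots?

Above all, I must stain CD63 in 100 µL, with the same number of labelled vesicles on both dates.

With vesicles from at least one melanoma line, an anti-CD63 at 10 µg/mL gives about a fourfold lower percentage when 1 × 10^7 vesicles are stained in 25 µL instead of 100 µL. I couldn't catch that by titrating, since 20 µg/mL gives no significant increase. Nor can I assume the error cancels between fresh and frozen. In 25 µL, reducing the input to 2.5 × 10^6 raises the CD63 percentage. If storage costs me vesicles and I pipette the same amount of stock, better staining could hide real marker loss.

My steps will be these.

1. Since I don't know how our clones and line behave, I will first stain 1 × 10^7 fresh vesicles in both volumes for each antibody, in triplicate. Antibody concentration, wash and acquisition dilution will be identical, with matched isotypes.

2. I will divide each independent preparation into fresh and frozen aliquots, and count labelled vesicles on the cytometer on each measurement day. A total particle count won't do, because labelled vesicles are only part of it.

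3. For CD63, I will incubate 1 × 10^7 vesicles with 1,000 ng of antibody in 100 µL for 45 minutes at room temperature, ahead of any fixation.

4. For CD81 and CD9, which escape the loss in the known case, I will use another 1 × 10^7 vesicles at 5 and 2.5 µg/mL respectively. They get 25 µL if my two volumes agree, and 100 µL if that reads higher.

5. I will keep instrument settings constant and calculate frozen percentage divided by fresh percentage for each marker, reporting vesicle recovery separately. These ratios describe detectable marker, as even 100 µL may not label everything.

I will recommend banking only if all three ratios stay within a margin we agree beforehand.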